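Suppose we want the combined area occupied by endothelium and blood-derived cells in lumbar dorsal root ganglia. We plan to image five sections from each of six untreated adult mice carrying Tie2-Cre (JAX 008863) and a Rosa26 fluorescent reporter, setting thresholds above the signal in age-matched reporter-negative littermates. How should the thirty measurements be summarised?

Neuronal autofluorescence is the usual worry, but the littermate threshold already accounts for it. A subtler issue is that one label defines the compartment, so any unrelated cells sharing it would enlarge the estimate, as CD115-bearing dendritic cells enlarge abdominal macrophage counts.

Constitutive Cdh5-Cre (JAX 033055) would do just that. While sparing sympathetic stellate neurons, it recombines in nearly all dorsal root and nodose neurons, probably during embryonic development. This plan, however, uses Tie2-Cre, which leaves dorsal root neurons unlabelled, and the blood lineages it marks belong in the intended measurement.

The ordinary analysis therefore applies. Divide fluorescent area by ganglion area in each section, average the five values for each mouse, and report the mean and standard deviation with six mice as the replicates.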